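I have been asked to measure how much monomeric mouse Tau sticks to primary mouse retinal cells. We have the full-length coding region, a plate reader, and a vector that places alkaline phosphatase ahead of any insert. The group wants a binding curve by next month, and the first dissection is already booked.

That vector would put a bulky enzyme on Tau's N-terminus. APEX2 there can abolish cell binding despite intact heparin-binding repeats, apparently by covering an N-terminal binding region. I could get a flat curve from cells that bind Tau perfectly well.

I will make the C-terminal fusion my default. Since the evidence covers only one tag and one cell line, I will first titrate both orientations and free phosphatase on a spare line at matched molarity. After correcting for specific activity and subtracting free enzyme, I will keep the fusion whose signal climbs with dose.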